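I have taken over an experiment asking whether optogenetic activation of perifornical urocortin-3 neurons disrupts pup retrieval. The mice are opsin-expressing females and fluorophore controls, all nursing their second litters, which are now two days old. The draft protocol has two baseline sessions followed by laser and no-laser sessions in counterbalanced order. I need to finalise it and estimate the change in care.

Could those baselines change what I am trying to measure? They could in pup-naive virgins, where one unstimulated first encounter can establish parenting that later stimulation fails to override. For such animals I would stimulate from the first meeting. These females, however, have already reared a litter and spend all day with another. There is no first encounter left to protect, and a few test minutes add little to their experience. I will keep the draft design.

First I will habituate the dams to the room and tether. Then I will record both baselines on consecutive days, checking that retrieval is steady and that the cable does not hinder it. On the next two days, half of each group will receive laser then no laser, and half the reverse, assigned at random. Counterbalancing is useful here because pup age and maternal behaviour shift from day to day. Controls will get identical light.

Each test will take place in the home cage at the same hour. I will briefly move the litter to a warm container, put two of the dam's pups opposite the nest and record five minutes from first snout contact. I will stop at any bite and return the litter promptly afterwards.

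Someone blind to group will score pups retrieved, latency, time in the nest with pups and investigation bouts. Dams that fail to retrieve will remain in the analysis with censored latencies.

I will test the group-by-laser interaction, accounting for day and repeated measurements of each dam. For the size of the effect, I will take no-laser minus laser values for fraction retrieved and nest time, then subtract the mean control difference. I will check locomotion, expression and fibre placement, and look for carryover in dams stimulated first. If the effect is small, that conclusion applies to experienced mothers and says little about naive virgins.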